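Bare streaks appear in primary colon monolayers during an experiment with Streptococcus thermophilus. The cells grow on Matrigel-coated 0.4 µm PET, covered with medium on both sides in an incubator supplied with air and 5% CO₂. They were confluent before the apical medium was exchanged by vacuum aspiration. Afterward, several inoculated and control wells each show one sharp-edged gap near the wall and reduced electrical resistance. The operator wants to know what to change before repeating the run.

**Likely cause.** The aspirator tip has probably scraped or pulled off cells. A single sharp gap that follows a medium change and also occurs in controls points to handling.

**What can be set aside.** This membrane is associated with patchy cell loss when colonic cultures are fed only from below and face an oxygen-free gas phase, particularly with bacteria. Such cultures call for an anchored, dried collagen I layer on 8 µm PET. These wells are submerged and aerobic, conditions that the ordinary insert supports, so rebuilding it would add work without addressing the fault.

**Remedy.** Seed fresh inserts of the same type with the same coating. At each exchange, tilt the plate and remove medium slowly with a hand pipette, keeping the tip against the wall and clear of the membrane. Leave a little liquid behind, and run warm replacement medium down the side.

**Confirmation.** Photograph each membrane before and after the exchange, and read resistance once the temperature has settled. If coverage and resistance hold, inoculate as planned. Exclude scratched wells from the barrier analysis.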